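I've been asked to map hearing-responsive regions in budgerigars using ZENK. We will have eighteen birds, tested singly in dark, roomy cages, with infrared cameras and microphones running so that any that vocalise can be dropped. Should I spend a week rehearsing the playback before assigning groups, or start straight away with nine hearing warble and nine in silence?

Everyone will ask about the birds' own vocalising, but the microphones cover that.

What bothers me is that the treatment could change something else that my measure responds to. A group carrying more of that extra input will score higher whether or not it has more of what I'm after. I'm reminded of X-inactivation estimates, where samples imbalanced on other chromosomes too, possibly from contamination, can pass for animals whose cells favour one X.

For me the extra input would be moving about. Darkness doesn't keep zebra finches still: half or more may hop to song, which induces ZENK around their song nuclei. I don't know the rate for budgerigars, but any excess among listeners could make me label movement areas auditory.

So I'll rehearse, and estimate the fraction that stay awake, silent and still. If it's half, six usable listeners will cost twelve birds, and I'll need more than eighteen if controls fidget too. Movements will be counted blind for the session and the hour before. I'll fix a cutoff from resting controls before seeing sections, and let it decide who enters the primary comparison in both groups.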